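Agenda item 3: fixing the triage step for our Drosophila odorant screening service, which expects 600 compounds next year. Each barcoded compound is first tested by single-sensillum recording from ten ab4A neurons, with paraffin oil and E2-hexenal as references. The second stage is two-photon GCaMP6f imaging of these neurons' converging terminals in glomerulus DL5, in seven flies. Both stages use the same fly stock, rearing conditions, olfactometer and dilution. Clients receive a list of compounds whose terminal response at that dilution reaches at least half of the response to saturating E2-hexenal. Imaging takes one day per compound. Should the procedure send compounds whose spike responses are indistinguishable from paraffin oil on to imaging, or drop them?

Start with the odorant leaving the olfactometer. Both stages use the same delivery, dilution and flies, so a compound that evaporates poorly or sticks to tubing is equally disadvantaged in each. It might work at a higher concentration, but clients are only promised an answer at this one.

Next it reaches the receptor and changes the neuron's firing. Could the recording miss that? The ab4A spikes are larger than those of the neighbouring B neuron and are normally easy to separate. They can shrink during intense firing, but the opening burst would hardly resemble paraffin oil. A damaged sensillum or failed delivery would show up in the E2-hexenal reference, and ten neurons make an unlucky sample unlikely. What could remain hidden is a change of a few spikes per second.

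Those spikes then travel to DL5, where the axons converge. Convergence can turn weak inputs into a strong response in the downstream projection neurons, but here you are imaging the sensory neurons' own terminals. Pooling them makes a small signal easier to detect, while pooling the reference response in just the same way. Calcium and GCaMP6f do not track firing linearly, and presynaptic inhibition can compress strong responses, so half-maximal fluorescence need not mean half-maximal firing. That would matter if you rejected moderate responders. It is very unlikely to lift undetectable firing to half of saturation.

Finally, consider what goes in the discard pile. It holds inactive compounds and very weak ones, neither of which belongs on the client's list. Imaging each costs a day, and 600 days would not fit into the year.

Drop compounds whose spike responses are indistinguishable from paraffin oil. You can be confident that imaging them would add very few, if any, qualifying hits.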